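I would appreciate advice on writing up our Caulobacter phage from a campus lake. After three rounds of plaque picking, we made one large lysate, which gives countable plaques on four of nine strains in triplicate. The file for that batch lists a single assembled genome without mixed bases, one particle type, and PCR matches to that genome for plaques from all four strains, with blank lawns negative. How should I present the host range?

Go ahead and report the four strains as hosts of this phage. When plaque picking is the only evidence of purity, a second phage may be contributing hosts. Your records already address that for the batch you tested, so no extra workup is needed. For each replicate, divide the titer on each strain by the titer on the isolation host. Tabulate those plating efficiencies with their spread, and list the other five strains as below your detection limit. Give the medium and temperature, and cite the existing batch records in your methods.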